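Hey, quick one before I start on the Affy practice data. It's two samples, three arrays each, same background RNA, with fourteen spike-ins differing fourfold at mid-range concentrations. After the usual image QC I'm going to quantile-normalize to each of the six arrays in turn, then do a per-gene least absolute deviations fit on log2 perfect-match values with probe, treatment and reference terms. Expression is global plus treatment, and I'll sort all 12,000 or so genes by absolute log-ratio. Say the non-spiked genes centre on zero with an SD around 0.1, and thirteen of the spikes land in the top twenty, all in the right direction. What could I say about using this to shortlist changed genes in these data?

The main thing I'd weigh is whether normalization flattens real differences. Forcing arrays onto one distribution removes biology when many genes shift together, but your samples share their background RNA and differ in only fourteen of about 12,000 genes. The distributions really should match, whichever array is the reference, and mid-range spikes have plenty of room to change rank.

Perfect-match intensities also contain nonspecific background. Probe affinity largely cancels between samples, but additive background doesn't cancel in a ratio, so your true log2 difference of 2 may come out at roughly 1–1.5. To hide it, compression would have to bring it down to about 0.4, roughly the largest null value expected with an SD of 0.1, or somewhat higher with heavy tails. Recovering thirteen spikes shows that this isn't generally happening.

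You could say that the method shortlists changed genes well in these data: the top twenty captures 13 of 14 known changes (93%), all in the right direction, alongside seven non-spiked genes if the last spike falls outside. That supports ranking fourfold, mid-range changes against a constant background, though the log-ratios may understate their size. Go ahead as planned.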